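Injecting the CXCR4 inhibitor AMD3100 and the CXCR2 agonist CXCL1 simultaneously kills mice rapidly, including wild-type controls. Giving AMD3100 first and CXCL1 20 minutes later causes no apparent harm. The deaths occur in marrow-reconstituted C57BL/6 mice, although results differ between labs. Watch for any protocol that pairs a CXCR4 inhibitor with a CXCR2 agonist to move cells into the blood, because dosing both at once for convenience risks losing the animals and the experiment.

The cause of the deaths is unknown. Timing is one possible explanation for the different outcomes, and a difference in delivery, such as the injection route, is another.

1. Decide whether you need both agents. CXCL1 alone raises wild-type blood neutrophils about eightfold, and the staggered pair gives nearly twice that. If you only need mobilization, the CXCR4 antagonist KRH3955 alone at 2.5 mg/kg intravenously also works, though it is not known to be safer or more effective.

2. If you need both, give AMD3100 at 5 mg/kg intraperitoneally, wait 20 minutes, and then give CXCL1 at 40 µg/kg intravenously. Write the wait into the protocol so that nobody merges the injections to save time. This schedule is workable, but it is not known to be better than other intervals or the reverse order.

3. Check the staggered schedule in a few of your own mice before committing a cohort. Run it beside each single agent and a vehicle control, using your intended routes, with continuous observation and approved humane endpoints. Count blood neutrophils before dosing and at 1, 2 and 3 hours.

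Neither the deaths nor the tolerance of staggered dosing is certain to carry over to unirradiated mice, females, other strains, other doses or routes, or related drugs. That does not make simultaneous dosing safe in those settings, so start with the same staggered pilot. Adopt the schedule if the mice stay well and their counts exceed those of both single-agent groups. Otherwise, revise the dosing or pilot KRH3955 alone before treating the full cohort.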